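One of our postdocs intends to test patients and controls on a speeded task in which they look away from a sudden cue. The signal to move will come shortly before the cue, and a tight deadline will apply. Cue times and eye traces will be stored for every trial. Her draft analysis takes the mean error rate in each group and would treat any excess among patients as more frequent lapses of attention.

I would revise the analysis, because an excess could reflect earlier responding. Under this sort of time pressure, people do worse than chance on eye movements starting about 100 ms after the cue, then rapidly improve. Published results are mixed across labs, so she should see what her own participants do. She should plot each group's proportion correct against the cue-to-movement interval, with fast guesses included. If either curve ends while still climbing, she can first try relaxing the deadline to sample past 300 ms. She should count as lapses only errors made after that group's curve flattens.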